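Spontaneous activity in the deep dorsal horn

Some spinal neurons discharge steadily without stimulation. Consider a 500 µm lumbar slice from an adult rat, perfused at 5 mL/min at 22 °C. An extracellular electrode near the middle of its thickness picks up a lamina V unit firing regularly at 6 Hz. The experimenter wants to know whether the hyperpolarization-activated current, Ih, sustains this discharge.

The answer depends heavily on how long the blocker is applied. Under these conditions, 10 µM ZD7288 may require 70–90 minutes to remove nearly all Ih, probably in part because it penetrates slowly. After a conventional 20 minutes, a dependent neuron may still fire steadily on the remaining current.

Exposure is therefore best set from the current itself. Voltage-clamp a few neurons at matching depth, temperature and flow, stepping from −60 to −130 mV for 1.5 seconds. Take Ih as steady-state minus instantaneous current, and find when 1 − I(t)/I(baseline) levels off near one.

Without calibration, use 90 minutes as a thinly supported starting point. Record ten minutes of baseline, then apply 5 µM NBQX and 20 µM picrotoxin for 30 minutes, taking the last five as control. Add ZD7288 to this mixture and measure firing 85–90 minutes later. A rate of 20% of control or less counts as inhibition.

Vehicle recordings of equal length reveal rundown, and waveform tracking reveals lost units. Because prolonged ZD7288 has other actions, silencing supports Ih dependence without proving it.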